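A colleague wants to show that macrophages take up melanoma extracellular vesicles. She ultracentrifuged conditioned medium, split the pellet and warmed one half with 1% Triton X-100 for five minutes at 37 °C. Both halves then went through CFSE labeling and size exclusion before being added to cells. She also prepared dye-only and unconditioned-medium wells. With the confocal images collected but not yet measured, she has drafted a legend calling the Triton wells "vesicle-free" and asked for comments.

Green puncta arise when cells collect labeled material large enough to elute early from the column. That can include intact vesicles, co-pelleted protein aggregates and debris that clumped after lysis. Brief Triton treatment can therefore leave the signal near the untreated level, even when both other controls are low. Neither of those contains anything released by melanoma cells.

"Vesicle-free" needs evidence from the eluate itself. She should count particles, measure fluorescence and take electron micrographs of both halves. Remaining bilayers call for a trial of longer lysis in a larger volume, whereas fluorescent particles lacking bilayers justify gradient purification.

For equal eluate volumes, she should measure fluorescent area above a threshold set from the blanks and calculate 100 × (Triton − dye-only) / (untreated − dye-only), with an interval across preparations. A dilution series will show whether a loss is detectable.

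A small value supports a detergent-sensitive source. A large one leaves the source open, and the legend should read "cell-associated CFSE-labeled material". Evidence on this behavior is limited, and its main cause is unknown.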